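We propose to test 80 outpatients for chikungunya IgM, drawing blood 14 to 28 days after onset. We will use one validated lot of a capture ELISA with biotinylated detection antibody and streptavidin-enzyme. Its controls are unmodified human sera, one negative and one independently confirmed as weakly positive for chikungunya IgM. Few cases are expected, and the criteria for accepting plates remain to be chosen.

Review. Bleeding patients before they make IgM is the familiar risk, but waiting two weeks deals with it.

Some plates may be wholly negative, leaving the positive control as the only evidence that the assay worked. That is unsafe when a control can produce colour by a shorter path than the samples. Kits that supply biotinylated IgM have this weakness, and can pass while failed antigen or detection antibody erases every real positive.

The shortcut requires the control to carry its own biotin label, however, and yours is unmodified serum. Its IgM must bind antigen, which must bind detection antibody, just as in a patient's well. A failure of either would take the control down too.

Adopt the insert's acceptance criteria, run the supplied controls on each plate, and report negatives from the plates that pass.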